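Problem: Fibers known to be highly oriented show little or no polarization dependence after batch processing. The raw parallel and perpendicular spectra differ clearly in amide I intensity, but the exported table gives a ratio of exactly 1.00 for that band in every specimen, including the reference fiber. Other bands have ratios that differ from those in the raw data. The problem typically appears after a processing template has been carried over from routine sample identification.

The template is almost certainly normalizing each spectrum to amide I. That is useful for identification, but it forces the band to the same value in both polarizations, so its ratio is exactly 1.00. Every other band's ratio is divided by the true amide I ratio, which explains why those have changed too. The raw data should be sound, so you are unlikely to need new measurements.

To confirm, open a processed pair and check whether amide I has the same height or area in both, often 1 or 100. Then reprocess the reference fiber with normalization switched off. If its ratio remains exactly 1.00, look for a second scaling step in the peak analysis or export settings, such as reporting intensities relative to a reference band, and check the spreadsheet formulas.

Reprocess the batch from the raw files, using only cosmic ray removal and a consistent baseline correction. Turn off vector, total area, maximum peak and standard normal variate scaling too, since these also distort polarization ratios. Integrate each band over the same limits in both spectra, roughly 1600 to 1700 cm⁻¹ for amide I, and divide parallel by perpendicular. Correct for any differences in exposure time or laser power. If you changed the polarization optics between measurements, also correct for the instrument's polarization response using an isotropic sample.

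If focus drift makes scaling necessary, use a band shown to be insensitive to orientation in your material. If only the normalized files survive for some specimens, the same band can rescue them: divide each exported ratio by that band's exported ratio. Without such a band, report the values as relative to amide I, or remeasure.

Before running the whole batch, check that the reference fiber matches a ratio calculated by hand. Save the corrected template under a separate name, and keep that fiber in every batch as a processing check.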